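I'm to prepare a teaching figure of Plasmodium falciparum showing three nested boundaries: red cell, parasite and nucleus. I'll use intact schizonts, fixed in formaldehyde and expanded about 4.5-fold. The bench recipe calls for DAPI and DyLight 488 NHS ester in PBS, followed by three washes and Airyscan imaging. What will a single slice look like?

I'm picturing a specific image from an unspecific label. Knowing what a label reacts with doesn't tell me what will dominate the picture, because the buffer around it can change the emphasis.

With our buffer, I should see mainly protein-dense structures, especially rhoptries and centriolar plaques. The three boundaries would have poor contrast, and I might waste another preparation by blaming membrane loss during denaturation.

This dye delineates all three membranes when it's made up in 3% BSA/PBS. I couldn't have reasoned my way to that, and the mechanism is unknown. I'll stain one piece at 10 µg/mL in that mixture for 2.5 hours, and another in PBS for an organelle panel. For a 3D view of separate nuclei in a segmented schizont, I'll subtract the BSA piece's NHS signal from its DAPI. Each caption will state the diluent, and none will claim that the outlines are lipid-specific.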